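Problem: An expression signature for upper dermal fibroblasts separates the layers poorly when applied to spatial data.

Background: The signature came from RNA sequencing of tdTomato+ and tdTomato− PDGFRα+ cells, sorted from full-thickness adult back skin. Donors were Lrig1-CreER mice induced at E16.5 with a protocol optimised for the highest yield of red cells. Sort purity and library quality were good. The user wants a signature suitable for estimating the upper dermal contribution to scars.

Optimising for yield is the clue. Efficient E16.5 induction puts tdTomato into numerous sheath cells, reticular fibroblasts and occasional Sca1+ cells of the fat layer, well beyond the arrector pili and dermal papilla that dominate sparse traces. A perfectly pure red sort can thus be anatomically mixed, and deeper sequencing will not repair it.

To confirm this, section retained donor skin. Within each compartment, divide red PDGFRα+ cells by all PDGFRα+ cells, keeping the sheath separate. Do this for each donor, since the extent of deep labelling is only thinly documented. Check leakiness in uninduced animals.

To fix it, rebuild the reference from cells defined by position and markers. Dissect the layers or use single-cell profiles to separate sheath and lower dermal populations. Sca1 helps identify adult lower fibroblasts. Avoid using CD26 as a papillary gate, because it marks most reticular fibroblasts in adults. Match hair cycle stages, and test the new signature on unwounded skin before scoring scars.

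Describe the original comparison as traced versus untraced. Claims about lineage origin also need a complementary E16.5 Dlk1-CreER trace.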